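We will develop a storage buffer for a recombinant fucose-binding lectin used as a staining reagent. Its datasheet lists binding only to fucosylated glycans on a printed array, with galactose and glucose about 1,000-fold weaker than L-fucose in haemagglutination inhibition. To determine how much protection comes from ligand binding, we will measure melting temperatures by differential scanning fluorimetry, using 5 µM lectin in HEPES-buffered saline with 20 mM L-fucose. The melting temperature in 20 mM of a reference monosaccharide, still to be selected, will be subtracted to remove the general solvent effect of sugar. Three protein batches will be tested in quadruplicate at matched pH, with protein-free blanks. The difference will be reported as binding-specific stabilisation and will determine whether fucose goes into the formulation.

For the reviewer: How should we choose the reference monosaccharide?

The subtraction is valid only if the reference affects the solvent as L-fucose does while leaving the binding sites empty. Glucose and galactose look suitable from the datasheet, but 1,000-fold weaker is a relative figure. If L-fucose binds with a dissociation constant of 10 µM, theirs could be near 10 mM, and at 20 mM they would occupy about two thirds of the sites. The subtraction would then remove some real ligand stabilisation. Even that estimate assumes that all three sugars use the same sites. Would the datasheet reveal binding anywhere else? Haemagglutination inhibition reports only on sites that hold the red cell glycans, and the array presents tethered sugars, which cannot enter a pocket that buries the attachment point. A separate site for free sugar would escape both. Galactose or glucose could therefore bind as tightly as fucose and raise the melting temperature, so that subtraction hides real protection. This is only a risk, but it applies to any candidate judged by competition.

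I would choose the reference by direct measurement in solution. Titrate several dissimilar monosaccharides into the lectin by isothermal titration calorimetry, with L-fucose as the positive control and dilution heats subtracted, reaching concentrations high enough to reveal occupancy at 20 mM. Repeat any flat titration at a second temperature, since binding can release little heat. Use a sugar with negligible occupancy, and if none qualifies, judge fucose against plain buffer without calling the shift binding-specific.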